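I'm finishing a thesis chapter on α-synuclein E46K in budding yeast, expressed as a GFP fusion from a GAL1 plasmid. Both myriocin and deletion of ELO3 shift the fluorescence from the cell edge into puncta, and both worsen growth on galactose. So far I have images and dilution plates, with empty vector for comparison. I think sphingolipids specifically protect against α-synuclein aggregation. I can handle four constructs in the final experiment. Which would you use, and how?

Most people would reach for empty vector, soluble GFP and A30P. All three place little load on membrane trafficking, so all can look normal in cells that mishandle membrane-targeted proteins generally. With sphingolipid synthesis disrupted, even harmless GFP anchored to the plasma membrane can form puncta in most cells and become toxic. That is the comparison your claim depends on.

1. Fuse the last nine residues of Ras2 or Ste18 to GFP's very C terminus, where they can be lipidated. If you gain a slot, use both, since their delivery routes may differ.
2. Run E46K, anchored GFP, soluble GFP and A30P, all in the same GAL1 vector.
3. In untreated wild type, confirm that anchored GFP reaches the plasma membrane and does not impair growth. Check by GFP immunoblot that its abundance is comparable to E46K's.
4. Test all four constructs with myriocin and in elo3Δ, alongside untreated wild type. Choose doses at which soluble GFP cells grow well. Start low, since even 1 µM myriocin can have strong construct-dependent effects on galactose.
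5. Score puncta after about six hours of induction and growth after about three days. Keep the scores apart, because widespread puncta may come with only slight toxicity.
6. Divide perturbed growth by unperturbed growth for each construct, and compare E46K's ratio with anchored GFP's.

Where the two respond alike, report a general defect in handling membrane-targeted proteins, and do not cite the puncta as specific aggregation. Where E46K responds more strongly, only the excess is a candidate for specificity. You could find shared mislocalization together with extra toxicity.

Keep the chapter's claims modest. Spot assays are qualitative, and a lipid anchor differs from α-synuclein's amphipathic helix, so matching phenotypes do not prove one mechanism. This experiment also leaves oxidative stress, lifespan and behavior in neurons untested.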